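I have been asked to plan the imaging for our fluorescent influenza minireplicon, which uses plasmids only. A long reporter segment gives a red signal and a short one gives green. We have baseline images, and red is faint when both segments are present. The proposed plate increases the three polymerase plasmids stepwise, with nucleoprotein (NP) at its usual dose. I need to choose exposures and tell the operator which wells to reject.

NP stays fixed while its partners climb. That could make the highest doses the dimmest, particularly in red, even as the normalised colour balance improves. NP shortage is a plausible but unproven reason, and I need a pilot to see whether our fluorescent segments behave this way.

I will replicate baseline, extra NP, extra polymerase and a proportional increase of all four plasmids, with total DNA equal. Each gets red-only, green-only and mixed wells. The joint increase is my best prospect for brighter red.

At fixed exposures, I will divide each intensity by its baseline counterpart, then calculate R = (red mixed / green mixed) / (red alone / green alone) for each condition. Whenever R rises, I will check all four intensities, since fading red-only wells can lift it. Only brighter red in mixed wells counts as rescue, and red near background makes R unreliable.

The operator should keep dim wells unless parallel baselines, replicate agreement or a polymerase-independent marker indicate failure. Green cannot be that marker, because it responds to the treatment.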